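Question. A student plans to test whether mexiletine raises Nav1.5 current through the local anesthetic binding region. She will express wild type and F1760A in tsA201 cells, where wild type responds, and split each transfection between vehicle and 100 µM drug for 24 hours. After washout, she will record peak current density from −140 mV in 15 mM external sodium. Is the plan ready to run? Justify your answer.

Model answer. The plan lets one residue represent a whole binding region, and that residue earned its reputation in a different assay. F1760 is the main determinant of block within minutes, whereas this experiment measures a change that develops over a day.

A drug producing two effects may meet its target in two conformations and rely on different contacts in each. Removing a contact needed for one effect can then leave the other intact.

Here, mexiletine probably acts on channels during trafficking, in a conformation where it need not touch F1760. The current of F1760A still rises after this treatment, so the student would wrongly dismiss the region.

The plan therefore needs a different first mutant. The enhancement survives F1760A but essentially disappears with Y1767A, a fact that acute block could not have predicted. She should make Y1767A first and keep F1760A if resources allow, confirming that each is fully available at −140 mV. For every construct, she should divide treated by vehicle current density, expecting a ratio above one for wild type and F1760A, and near one for Y1767A. She should test the construct-by-treatment interaction with cells nested within transfections. Because Y1767A might also alter folding or gating, she should report a lost response as support for a binding requirement, short of proof.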